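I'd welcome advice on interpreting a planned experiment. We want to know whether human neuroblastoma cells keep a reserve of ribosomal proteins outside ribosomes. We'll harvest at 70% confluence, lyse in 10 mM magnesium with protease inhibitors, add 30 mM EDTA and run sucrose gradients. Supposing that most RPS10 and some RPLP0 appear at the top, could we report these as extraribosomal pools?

You would be inferring what was attached in the cell from a sample deliberately taken apart. Disruptive steps tend to break additional, weaker contacts, so association is underestimated. Something similar is suspected in mitochondrial import assays: precipitating a strongly targeted protein and unfolding it in urea can reduce its import, probably by stripping off bound helpers.

In your lysate, EDTA removes the magnesium that keeps rRNA tightly folded. Proteins shed as a result would join any real reserve at the top, inflating it or creating one from nothing.

Indeed, your supposed result is what the treatment alone should give. At 30 mM, EDTA appears to take essentially all RPS10 off the small subunit and part of RPLP0 off the large one, judging from qualitative work in one human line. You could not report those pools as pre-existing.

Split each lysate and leave half in magnesium without EDTA. Collect both gradients completely, locate the subunits in each by 18S and 28S rRNA, and blot all fractions beside input. Divide the signal in light fractions lacking the corresponding rRNA by the total, correcting for the proportions loaded. Use only the untreated value as evidence for a reserve, and treat the increase after EDTA as release.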